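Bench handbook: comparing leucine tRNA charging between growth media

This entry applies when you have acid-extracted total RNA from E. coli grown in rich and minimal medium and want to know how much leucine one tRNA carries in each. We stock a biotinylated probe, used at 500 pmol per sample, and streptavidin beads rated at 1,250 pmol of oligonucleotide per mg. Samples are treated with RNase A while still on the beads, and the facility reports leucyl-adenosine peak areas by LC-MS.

1. Dispense 0.5 mg of beads, calculated as 1.25 × probe amount ÷ rated capacity. Resist adding extra for safety. The probe is already covered, and a doubled pellet can cost most of the signal in this small digest.
2. Hybridize the probe with 250 µg of RNA in 500 µl of 2× SSC, pH 4.8, for an hour at 50°C. Cool, capture and wash in that buffer, whose acidity preserves charging.
3. Resuspend in 10 µl of buffer and add 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate) to release the product. After ten minutes at room temperature, quench with 2.2 µl of 50% trichloroacetic acid.
4. Centrifuge, spike a fixed aliquot with a fixed amount of standard, and measure the remaining liquid, because wash carryover varies. Report (summed isomer areas ÷ standard area) × (total supernatant volume ÷ aliquot volume).
5. If peaks are weak, raise RNA equally for both media, which supplies more target without enlarging the pellet.
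6. Before comparing media, run one preparation with 0.25, 0.5 and 1 mg in triplicate, since the starting mass rests on limited evidence. Adopt the lowest giving nearly full signal.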